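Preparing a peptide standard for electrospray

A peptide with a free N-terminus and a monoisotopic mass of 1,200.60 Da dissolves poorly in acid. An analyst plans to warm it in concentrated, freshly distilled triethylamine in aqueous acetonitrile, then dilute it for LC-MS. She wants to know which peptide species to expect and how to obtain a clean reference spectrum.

Pretreat the triethylamine solution with n-propylamine, at 7–9 mol% of the triethylamine, for 20 minutes at room temperature before adding peptide. Distillation is insufficient because the base can still carry acetaldehyde, which forms an N-terminal Schiff base. Without pretreatment, look for both 1,200.60 Da and an adduct 26.016 Da heavier. Trimethylamine and tripropylamine correspondingly add 12 and 40 Da. Yields are poorly established, especially in dilute base, so compare treated, untreated and base-free samples. The heavier species should appear only with untreated base.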